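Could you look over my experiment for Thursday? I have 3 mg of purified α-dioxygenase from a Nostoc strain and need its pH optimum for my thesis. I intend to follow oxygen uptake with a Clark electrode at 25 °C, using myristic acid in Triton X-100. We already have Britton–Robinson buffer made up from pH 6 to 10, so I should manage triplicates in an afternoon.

Change the buffers before you start. Britton–Robinson contains phosphate, which can severely suppress these enzymes. The loss need not be equal at each pH, so you could obtain a convincing but false optimum.

Make up acetate for pH 6, Tris–HCl for 7 through 9, and glycine–NaOH for 9 and 10, each used alone at 0.1 M. Graph them separately, treating disagreement at pH 9 as a buffer effect. Your homologue's sensitivity is unknown, so if you still want the mixture, first show that it matches these rates at every pH.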